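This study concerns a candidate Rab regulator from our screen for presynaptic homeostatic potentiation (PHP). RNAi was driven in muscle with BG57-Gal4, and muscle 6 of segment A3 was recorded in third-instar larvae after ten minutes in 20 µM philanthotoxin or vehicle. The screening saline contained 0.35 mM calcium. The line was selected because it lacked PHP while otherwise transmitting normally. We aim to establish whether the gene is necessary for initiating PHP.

The primary test will be conducted at 1.5 mM calcium. The screen cannot establish necessity, because a complete block in low calcium may lift at physiological levels, including in muscle knockdowns with normal basal release.

Design. Knockdown and driver-only larvae will each receive toxin or vehicle, with magnesium fixed at the screening value. Currents will be measured by two-electrode voltage clamp, as large voltage responses add nonlinearly and can mask impairment.

Endpoint. Quantal content will equal mean evoked current divided by mean miniature current. PHP will be the ratio of treated to vehicle quantal content within a genotype and concentration. A ratio of two represents full compensation when miniatures fall by half. Vehicle groups will also be compared across genotypes to detect any basal deficit that the screen missed.

Concentration series. Should the primary result differ from the screen, we will add 0.5, 0.7 and 1.0 mM, allowing for an abrupt threshold.

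Stage of failure. Preparations will be exposed to toxin at 0.3 mM and recorded immediately on transfer to 1.5 mM. The interval will be logged, because PHP can be induced anew within seconds to minutes. Independently, we will test the knockdown at both concentrations in GluRIIA mutants, whose PHP is induced before dissection.

Decision rules. All conclusions require compensation in controls.

- Failure at every concentration will be reported as a requirement across that range, with the stage unresolved.
- Recovery at 1.5 mM with full compensation after transfer will be reported as calcium-sensitive expression, with evidence for intact induction. GluRIIA compensation confined to high calcium will strengthen that reading.
- If only low-calcium recordings prove usable, we will name the concentration and list induction and physiological requirement as untested.

We assume no particular outcome. Precedent for recovery is limited to one endosomal pathway, its mechanism is unknown, and other mutants remain blocked in high calcium. A calcium-sensitive result will still merit reporting, since normal PHP works throughout this range.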